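A cell carrying marked foamy virus can glow red for infection, yet never turn on the green reporter that needs the viral activator Tas. I read that most infected cells can be like this, probably because their viral genomes are silent or defective.

Weak phosphate transporters get overlooked too. They can fail to rescue yeast lacking its own, probably because growth requires them to meet the entire demand, yet show an advantage once another phosphorus source helps. Both readouts impose an extra condition on a positive.

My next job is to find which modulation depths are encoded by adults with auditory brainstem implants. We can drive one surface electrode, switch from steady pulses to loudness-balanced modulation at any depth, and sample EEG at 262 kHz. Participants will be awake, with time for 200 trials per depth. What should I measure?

Whichever signal I pick may impose its own condition and hide encoding that fails it. The cortical change response could be my green reporter or growing colony. In cochlear-implant users it usually disappears below full depth while modulation is still encoded, so growth-curve thresholds come out inflated or indeterminate. The cause is unknown, and I can only suspect the same with brainstem stimulation.

I'll pilot 40-Hz modulation and test the steady-state response in the modulated stretches, scoring change responses from the same trials. Unlike the red marker, this alternative can be counterfeited by the stimulator. I'll confirm that each pulse's artifact ends before the next, interpolate across it, and use the opposite mastoid. Then I'll derive latency from phase lag at 34, 37, 40 and 43 Hz. Near zero means artifact, while roughly 30–50 ms is my borrowed guide to neural activity. If validated responses persist where change responses vanish, I'll make them primary and treat the shallowest significant depth as an upper bound.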